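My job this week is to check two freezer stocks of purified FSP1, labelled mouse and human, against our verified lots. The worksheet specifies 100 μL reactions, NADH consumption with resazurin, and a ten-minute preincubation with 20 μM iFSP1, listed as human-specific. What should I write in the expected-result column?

I am tempted to put "unaffected" for mouse, but that would be predicting a biochemical result from a description earned in cells. Such descriptions can conceal a fairly narrow margin between purified enzymes. If my dose lies beyond the margin, I will take a correctly labelled mouse tube for a mix-up.

I need actual potencies. In this assay, iFSP1 inhibits mouse FSP1 too, for unknown reasons, with an IC50 of about 13 μM versus 0.33 μM for human. Assuming a Hill slope of one, I will pencil in 40% and 2% remaining. At 30 μM, both would fall further.

I will also titrate our verified lots over 0.01–100 μM, solubility permitting, with substrates fixed. Then I will judge the stocks near 2 μM, expecting about 86% for mouse and 14% for human, with final limits taken from our own repeated curves.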